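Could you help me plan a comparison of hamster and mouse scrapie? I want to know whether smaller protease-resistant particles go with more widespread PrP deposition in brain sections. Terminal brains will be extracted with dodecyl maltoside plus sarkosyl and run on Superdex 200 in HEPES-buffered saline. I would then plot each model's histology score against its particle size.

Some large hamster and mouse prions stick to this column without detergent in the eluent, emerging near albumin or somewhat earlier. Different elution therefore need not mean different size.

Sediment each model's load and peak on velocity gradients with 15–665 kDa markers. Check both models yourself, as findings vary by laboratory. Repeat this for any amplified or early-stage samples, where small oligomers can dominate, although the early-stage evidence conflicts. Compare any scattering trace with a detergent-only injection, since micelles can swamp protein there. Then plot histology against sedimentation position.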